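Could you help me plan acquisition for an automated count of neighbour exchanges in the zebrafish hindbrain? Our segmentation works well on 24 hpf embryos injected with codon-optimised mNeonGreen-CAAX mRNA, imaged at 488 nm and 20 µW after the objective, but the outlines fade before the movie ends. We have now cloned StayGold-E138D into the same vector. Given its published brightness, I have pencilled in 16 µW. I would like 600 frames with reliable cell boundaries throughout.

Start near 40 µW. Under these conditions, E138D gives about half the signal of mNeonGreen, whatever its purified brightness suggests. At 16 µW you would begin with roughly 40% of your usual signal, and missed boundaries could masquerade as neighbour exchanges. The protein's benefit is slow bleaching, and it should outlast mNeonGreen even at twice the power. If you can reclone, mStayGold should work at your present 20 µW.

These estimates come from one confocal, so confirm them before collecting movies.

1. Inject about 40 pg of each green mRNA, separately, with 40 pg of mScarlet3-CAAX mRNA to correct for dose.
2. Image three fields in about 20 embryos per construct at identical settings.
3. Subtract laser-off backgrounds, divide green by red, and average within each embryo.
4. Divide the mean E138D ratio by the mean mNeonGreen ratio to obtain B. Below saturation, use 20 µW divided by B.

Check that raw intensity and segmentation quality are restored. Then record full-length pilots in triplicate and inspect the final outlines before counting exchanges.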